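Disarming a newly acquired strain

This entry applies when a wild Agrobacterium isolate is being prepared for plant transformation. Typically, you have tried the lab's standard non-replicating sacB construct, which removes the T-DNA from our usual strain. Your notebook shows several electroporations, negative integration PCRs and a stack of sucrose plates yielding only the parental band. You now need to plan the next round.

Switch to a replicating donor, because extra screening cannot recover crossovers that never happened.

1. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB and eforRed on a borderless pVS1 backbone. The colors distinguish replacement from persistence.
2. Grow transformants overnight without antibiotics to allow recombination and plasmid loss.
3. Plate on M9 with spectinomycin and 10% sucrose. Pick green colonies without red, since red reveals retained backbone.
4. Verify by PCR from outside both arms, as this design is little tested.
5. Remove the markers with Flp, leaving one scar.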